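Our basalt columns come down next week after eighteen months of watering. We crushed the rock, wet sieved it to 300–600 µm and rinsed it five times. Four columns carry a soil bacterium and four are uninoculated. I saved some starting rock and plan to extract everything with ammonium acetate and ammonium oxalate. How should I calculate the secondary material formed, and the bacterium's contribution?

Freshly crushed basalt, even thoroughly rinsed, can release more to both reagents than weathered basalt, probably because leaching wears away reactive surfaces and fines. Subtracting your saved rock therefore underestimates secondary formation and may give a negative number. Extract all samples identically and present initial and final amounts simply as acetate-extractable and oxalate-extractable pools. For the bacterium's relative effect, subtract the mean of the equally leached uninoculated columns from the inoculated mean, with its uncertainty. Leave absolute secondary formation unresolved unless grain surfaces and element ratios supply independent evidence.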